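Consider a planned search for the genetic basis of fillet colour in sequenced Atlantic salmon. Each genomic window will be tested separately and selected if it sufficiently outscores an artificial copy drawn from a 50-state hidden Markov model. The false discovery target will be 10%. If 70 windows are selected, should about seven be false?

Neighbouring variants are inherited together, so noncausal windows borrow signal. Fair copies must borrow equally, and "seven" assumes they do. In simulated European-like human sequences, these copies let false discoveries exceed the target for rare and common variants. If salmon behave likewise, seven is optimistic.

Known causes make errors countable, so simulate a few hundred traits on a typical 200 kb of your genotypes. Average the noncausal fraction of selections (zero when empty) for each variant class, strengthening signals if selections are scarce. Keep 10% if both averages meet it. Otherwise, quote the simulated rates.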